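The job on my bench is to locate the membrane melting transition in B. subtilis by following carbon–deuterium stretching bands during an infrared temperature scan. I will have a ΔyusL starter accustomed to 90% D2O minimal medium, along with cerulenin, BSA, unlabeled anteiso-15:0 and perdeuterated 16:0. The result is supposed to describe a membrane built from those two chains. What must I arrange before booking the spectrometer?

Melting depends on the whole chain mixture, so leftover native chains could shift or broaden the transition. A smooth infrared curve would not tell me whether that had happened.

On paper, two 1:20 passages remove 99.75% of the old chains from the mixture. Supplied fatty acids do take over in this system, but accounts put clearance and adaptation together at five to eight passages. I cannot treat the second flask as ready on arithmetic alone.

So I need GC/MS time as well. I will sample the starter and each passage, compare the chains I never added against a limit chosen in advance, and write down the regrowth times. Transfers will happen at an OD600 of 0.8–1.0. If an unwanted peak lingers, I will keep going and look for it in a blank of medium plus BSA.

I also need a cerulenin-treated flask with the fatty acids omitted. Any sustained growth there sends me back to titrate fresh drug and restart. I will book provisionally for after passage eight, and scan the first culture with both acceptable composition and settled growth.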